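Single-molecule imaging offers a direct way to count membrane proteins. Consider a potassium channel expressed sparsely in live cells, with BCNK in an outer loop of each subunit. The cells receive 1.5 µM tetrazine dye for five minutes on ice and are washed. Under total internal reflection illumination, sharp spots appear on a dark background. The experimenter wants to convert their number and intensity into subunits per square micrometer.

The telling detail is that the reaction took place on living cells, where solution kinetics overpredict labeling. A burst lasting a minute or two gives way to a slow climb, so roughly four in five subunits may remain invisible, however sharp the spots. Extra time, warmth or dye brings diminishing returns, and concentrations above about 1.6 µM can harm cells.

Measure the labeled fraction on a photon-counting confocal microscope, using identically stained channels with a cytoplasmic eGFP tag.

1. Obtain each fluorophore's brightness B, the count rate per particle, by fluorescence correlation spectroscopy in solution at the confocal imaging settings. First unquench the dye with 500-fold excess BCNK for 30 minutes.
2. Image 15-40 cells below detector saturation, applying one membrane mask to both colors.
3. Calculate N = mean counts / (pixel dwell time × B).
4. Divide the single-molecule dye density by the efficiency, N(dye) / [N(eGFP)/0.8].

Evidence for this low yield is narrow and laboratories report mixed results, so check it for your own channel and dye.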